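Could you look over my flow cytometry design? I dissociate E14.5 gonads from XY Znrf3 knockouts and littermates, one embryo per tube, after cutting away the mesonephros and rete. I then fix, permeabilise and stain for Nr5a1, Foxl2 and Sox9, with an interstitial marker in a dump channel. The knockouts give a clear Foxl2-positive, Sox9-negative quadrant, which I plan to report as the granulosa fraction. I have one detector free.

Give that detector to Pax8. Your quadrant also collects supporting-like cells, which expand and acquire Foxl2 in this mutant. They appear to reach the ovarian poles, so trimming and the dump channel will leave some behind.

Place the Pax8 gate just above negative-control background, using the discarded mesonephros only to confirm staining. The supporting-like cells with most Foxl2 have least Pax8, so gating out just the bright events misses the main contaminants.

Among somatic singlets, label Foxl2 events lacking both Sox9 and Pax8 as candidate granulosa cells. List Foxl2/Pax8 events as possible supporting-like cells, and Pax8-negative Foxl2/Sox9 events as mixed. For each embryo, report 100 × candidates / gonadal somatic cells beside the percentage in your original quadrant.

The difference indicates ambiguity, but the truth could lie below both, since dim cells and uncommitted precursors can still pass. This gating is unvalidated, and no known marker separates the types cleanly. Keep the fraction provisional until you have clustered single-cell transcriptomes from individual gonads with XX and XY controls of matching stage and strain.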